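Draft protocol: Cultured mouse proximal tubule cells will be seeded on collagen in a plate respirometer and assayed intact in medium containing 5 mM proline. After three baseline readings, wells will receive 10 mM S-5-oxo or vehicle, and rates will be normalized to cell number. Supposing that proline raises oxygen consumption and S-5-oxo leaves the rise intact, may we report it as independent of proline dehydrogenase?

Comments: The claim would rest on a compound doing nothing in a system where it hasn't been shown to do anything. Potency need not carry over between preparations, and when it is lost, real dependence goes unseen. Here, proline oxidation could be misreported as an indirect stimulation of the cells.

Their renal origin adds to the doubt. In isolated mouse mitochondria, 10 mM S-5-oxo curbs proline respiration from liver but essentially not from kidney, for reasons unknown. Tetrahydro-2-furoic acid (THFA) curbs both. Intact cells may behave differently with either compound, but S-5-oxo resistance alone cannot support your claim. Revise as follows.

1. Add THFA wells at 2, 5 and 10 mM, with proline fixed at 5 mM, and matching proline-free wells to reveal nonspecific effects.
2. Verify the S-5-oxo stock on mouse liver mitochondria.
3. Assay the enzyme in permeabilized mitochondria from these cells, at matched doses of both inhibitors.
4. Credit proline dehydrogenase if THFA suppresses both the enzyme and the proline-driven rise. If neither compound affects intact cells, leave the question open, since entry is unverified.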